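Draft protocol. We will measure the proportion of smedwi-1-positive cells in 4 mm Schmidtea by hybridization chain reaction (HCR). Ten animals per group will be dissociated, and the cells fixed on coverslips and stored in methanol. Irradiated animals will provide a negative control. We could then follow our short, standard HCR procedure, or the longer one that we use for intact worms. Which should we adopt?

Comments. Nonspecific labeling is the natural concern, but the irradiated control will expose it. Choosing the shorter preparation could also matter, since targets that remain enclosed escape treatment. Sputum RNA retains bacterial DNA, probably because mild lysis leaves the bacteria unopened.

In intact planarians, deep cells label weakly, probably because tissue surrounds them. Those specimens benefit from DEEP-Clear S1 after bleaching (30 minutes, 37°C), which improves brightness as well as the penetration that proteinase K offers. Your cells will already have been freed from that tissue, and dissociated cells label well without S1. Take the short route.

1. Rehydrate the coverslips and prehybridize for 30 minutes at 37°C.
2. Hybridize, wash and amplify by your standard procedure.
3. Mount in Fluoromount-G and count positive cells against the irradiated control.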